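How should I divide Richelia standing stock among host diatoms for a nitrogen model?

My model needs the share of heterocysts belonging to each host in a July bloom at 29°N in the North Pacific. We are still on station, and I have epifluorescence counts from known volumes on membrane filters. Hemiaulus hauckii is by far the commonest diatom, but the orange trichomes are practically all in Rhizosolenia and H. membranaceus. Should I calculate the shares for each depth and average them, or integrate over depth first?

Integrate first, but remeasure the H. hauckii term before you leave, because it could turn out to be your largest.

In blooms like yours, its Richelia can emit only red light, as the chloroplasts do, and the filter's optical interference conceals it. A population can look vacant while virtually every cell is occupied. Symbionts in your other two hosts still show orange, so seeing them does not validate the zero.

1. From your existing filters, calculate cells per litre for each host species. Keep the direct heterocyst counts for Rhizosolenia and H. membranaceus.
2. Make gentle net tows at each station and view the catch alive, in seawater on glass slides. Preserved material may not serve.
3. Pick out H. hauckii cells from many chains and count them while whole. Then press the coverslip enough to crush them slightly and spread their contents. Skipping this leaves some symbionts hidden.
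4. Use epifluorescence optics that let red through. A trichome with a terminal heterocyst makes the host positive, be it red or orange. Write down its colour and the number of heterocysts. Only dispersed cells can be negative, and unreadable ones get their own tally.
5. Calculate prevalence as positives over hosts scored. At each depth, multiply bottle hosts per litre by prevalence and by mean heterocysts per positive host. Near-universal occupancy and roughly two heterocysts per cell are plausible, but use your own values.
6. Multiply by 1,000 to get heterocysts per cubic metre, integrate over depth in metres, and divide each host's total by the sum for all hosts.

Carry the variation among chains and tows into those shares, and declare that you treated tow ratios as constant with depth. This behaviour is known from field observations in one region, so compare filters with whole and crushed cells on glass now and whenever the water mass changes. Your model will also need separately measured fixation rates, which standing stock cannot supply.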